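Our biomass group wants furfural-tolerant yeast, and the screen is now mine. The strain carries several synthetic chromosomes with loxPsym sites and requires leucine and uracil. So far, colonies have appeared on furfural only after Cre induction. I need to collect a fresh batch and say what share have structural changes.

I must select for Cre activity alongside tolerance, using a reporter that inverts from Ura+ to Leu+ and furfural plates lacking leucine. Dependence on induction cannot prove rearrangement, because induced cells that dodge recombination have a survival advantage. They could dominate, though I have little evidence for this strain.

Since the flip records only Cre activity, I will screen random survivors by PCR across loxPsym sites, then sequence some negatives. If fractions p and q respectively show changes, the share is p + (1 − p)q. I will include counts and uncertainty.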